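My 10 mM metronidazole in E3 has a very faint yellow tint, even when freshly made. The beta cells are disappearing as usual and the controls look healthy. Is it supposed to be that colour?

Yes, a very faint yellow tint is normal. Metronidazole powder is white to pale yellow, and a 10 mM solution can carry a little of that colour. With the beta cells disappearing as usual and healthy controls, there is no reason to change anything.

Keep making it fresh and protecting the solution and dishes from light. I would only replace it if it became noticeably darker or the ablation started to weaken.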